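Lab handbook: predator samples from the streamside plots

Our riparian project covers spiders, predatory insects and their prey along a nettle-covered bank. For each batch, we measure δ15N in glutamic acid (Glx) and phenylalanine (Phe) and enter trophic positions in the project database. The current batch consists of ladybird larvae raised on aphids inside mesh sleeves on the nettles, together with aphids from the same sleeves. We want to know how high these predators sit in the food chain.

Running this batch through the project's spider formula would overstate every position by about 0.75. That formula exists because spiders appear to add only about 1.9‰ to the Glx−Phe difference, against the ordinary 7.6‰. These predators are ladybirds fed on aphids, so their chain contains no spider step and the standard equation is appropriate.

1. Set the producer difference, β, to −8.4‰. Nettles are C3 plants, and the sleeves exclude prey carrying algal protein.
2. Calculate trophic position as 1 + (δ15N_Glx − δ15N_Phe − β) / 7.64 for both larvae and aphids. Being a predator is no reason to receive a special term.
3. Leave β as it is even if the aphids miss 2. Forcing prey to an assumed level can conceal real steps.
4. Propagate measurement error along with standard deviations of 1.6‰ for β and 0.6‰ for enrichment, because neither constant is exact.
5. Confirm that the larvae come out about one level above the aphids, as their known diet predicts, and enter the values without further adjustment.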